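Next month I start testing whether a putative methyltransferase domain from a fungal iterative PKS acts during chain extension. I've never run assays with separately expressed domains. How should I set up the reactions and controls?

Start with the methyltransferase alone on small substrate mimics, then add it to an extension reaction. These domains normally methylate the beta-ketoacyl intermediate, so acetoacetyl-SNAC is a convenient first substrate, ideally alongside one of the predicted native chain length.

Try 50 µL reactions containing 10 µM enzyme, 1 mM substrate and 1 mM fresh SAM in phosphate buffer at pH 7.5 and 25 °C. Quench with acetonitrile at 10 minutes, one hour and overnight, and look for a 14 Da gain by LC-MS. Run no-SAM, no-enzyme and catalytic histidine mutant controls. Methyl-deuterated SAM should change the gain to 17 Da.

For extension, combine 5 to 10 µM KS-AT with 50 to 200 µM holo-ACP, 0.5 mM starter and 2 mM malonyl-CoA, with and without methyltransferase and SAM. Include the starter loading domain for a nonreducing PKS, or the reducing domains and NADPH for a reducing one. Keep ACP high because separated domains interact weakly, and confirm extension works first. Excised fungal ACPs often work, but loading doesn't guarantee condensation, so try naturally free-standing E. coli holo-ACP alongside, though it may not suit your KS. If neither gives product, check ACP loading and KS priming, then try the intact enzyme.

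To establish timing, also offer the finished unmethylated product. Methylation of short ACP-bound intermediates, seen by intact MS or after base release, with none on the finished product, supports action during extension.

If everything is negative, try Sfp-loaded ketoacyl-ACP or a construct retaining the neighbouring domain before calling it inactive. Adding SAH nucleosidase also helps, since accumulating SAH inhibits methyltransferases.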